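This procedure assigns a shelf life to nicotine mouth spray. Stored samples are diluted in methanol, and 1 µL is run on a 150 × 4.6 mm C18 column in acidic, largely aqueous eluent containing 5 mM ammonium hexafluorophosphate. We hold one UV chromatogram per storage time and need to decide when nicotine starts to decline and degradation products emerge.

1. Reinject the strongest sample about six times and overlay the peaks. With dilute counterion, even 1 µL of methanol can create changing distortions that could be mistaken for degradation.
2. Adopt 20 mM hexafluorophosphate and dilute the spray in mobile phase, because a tiny injection alone does not ensure stable shapes.
3. If neither change is permitted, inject 0.5 µL to lessen the disturbance.
4. Repeat the overlay, because these remedies have had little testing across systems.
5. Estimate shelf life only from conditions giving reproducible shapes, so that injection artifacts cannot set the expiry date.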